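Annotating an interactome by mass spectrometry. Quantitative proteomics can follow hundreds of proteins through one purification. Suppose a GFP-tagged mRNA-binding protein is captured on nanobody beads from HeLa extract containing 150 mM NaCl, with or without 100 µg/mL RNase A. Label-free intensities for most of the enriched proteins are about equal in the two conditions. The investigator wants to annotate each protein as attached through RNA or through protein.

Annotating all the unchanged proteins as RNA-independent could fill the network with false protein links. Some messenger ribonucleoproteins withstand this much RNase A at physiological salt, apparently because their RNA is packed out of reach. A spectrometer reports the same intensity whether an RNA tether was absent or merely uncut. The remedy is to raise the salt during digestion.

Prepare pre-cleared extract in 20 mM Tris pH 7.4, 150 mM NaCl and 1% Triton X-100 with protease inhibitors. Dispense six 900 µL portions. Add 3, 63 or 93 µL of 5 M NaCl to successive pairs, giving 150, 450 and 600 mM in a final 1 mL. One member of each pair receives RNase A to 100 µg/mL, and the other receives buffer. Incubate them together, provisionally for 30 minutes at 25 °C, and refine the time by assaying residual RNA, as enzyme activity also varies with salt. Capture, wash and quantify all samples alike, using about four independent extracts.

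For every protein and salt concentration, calculate:

Retention = (protein/bait intensity with RNase) ÷ (protein/bait intensity without RNase).

Give most weight to the highest concentration at which the undigested sample still contains the protein. Retention that starts near one and drops at high salt identifies a protected RNA bridge, whereas low retention everywhere identifies an accessible one. Values near one throughout support a protein-mediated, though possibly indirect, association, especially if other proteins leave the same sample. Retest persistent poly(A)-binding protein with RNase I, since RNase A cleaves poly(A) poorly. Proteins removed by salt alone stay unclassified unless an intermediate concentration preserves them.

Evidence for shielding is narrow, and its prevalence is unknown. To check your own bait, run sucrose gradients after low- and high-salt digestion and look for a shift toward lighter fractions.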